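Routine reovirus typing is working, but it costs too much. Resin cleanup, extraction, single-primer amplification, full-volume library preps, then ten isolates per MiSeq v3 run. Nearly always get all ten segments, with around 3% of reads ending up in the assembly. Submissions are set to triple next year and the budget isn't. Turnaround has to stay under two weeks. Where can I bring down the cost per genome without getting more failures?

Deplete host rRNA and put about 30 isolates on each run. Tripled submissions will fill those batches just as quickly, but 3% leaves weak isolates little margin. The rest is probably host RNA, which resin and single-primer amplification let through.

- Before reverse transcription, hybridize DNA probes to host 18S, 28S and mitochondrial RNAs, digest with RNase H, then DNase I, and bead-clean. For avian reovirus in chicken cells, this usually gives over 50% viral reads, allowing 48 or more per run or a cheaper kit.
- Results vary, so pilot field isolates, since culture-adapted strains can look misleadingly clean. Pool assuming 10% initially, and weigh reagent costs against savings.
- Reassemble old data with a quarter of the reads. If the weakest isolates still give ten segments at 20 to 30-fold, you can pool 30 now.
- Try half-volume library preps on eight known isolates, since libraries will become your main cost.
- Alternatively, add DNase and precipitate single-stranded RNA with 2 M LiCl, recovering dsRNA from the supernatant.

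Use unique dual indexes, keep a fixed run day, and save leftover library for top-ups. In quiet weeks, use a smaller kit rather than waiting.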